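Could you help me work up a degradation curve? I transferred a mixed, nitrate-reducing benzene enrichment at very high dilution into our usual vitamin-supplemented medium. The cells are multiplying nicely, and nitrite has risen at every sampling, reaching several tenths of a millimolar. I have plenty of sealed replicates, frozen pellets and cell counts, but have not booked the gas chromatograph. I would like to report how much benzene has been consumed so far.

For now, report nitrate-reducing activity with probably little or no benzene consumed. After heavy dilution, organisms that cannot degrade benzene can grow first and produce that much nitrite, even when the medium's additives look negligible. Dividing by 15, or by 10 to allow for biomass, would credit their activity to benzene. Here is how to get a reliable curve.

1. Book the chromatograph, because direct benzene measurements matter most. Follow many replicates over time.
2. Set up uninoculated bottles to reveal physical losses, benzene-free bottles to reveal other donors, and vitamin-free bottles to test the supplement. Vitamins are suspected from the timing of their disappearance, and other donors may contribute.
3. Measure nitrate and nitrite wherever you measure benzene. Plot nitrite against nitrate consumed, then benzene against nitrite. Expect an initial one-for-one conversion with flat benzene. Find where nitrite falls below that line, and check that benzene loss begins there. You must locate this transition in your own culture.
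4. Group bottles by degradation stage. Some may finish before others of the same age begin, so averaging by day blurs the curve.
5. Follow candidate degraders, such as Peptococcaceae, by multiplying their copy-number-corrected 16S fractions by total cell counts. Total counts alone cannot help, since a dense bottle may have degraded nothing.
6. Check the electron balance. Assuming denitrification, electrons accepted equal 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). Subtract the benzene-free value and compare the remainder with 30 electrons per benzene lost, allowing for biomass. Similar nitrite with and without benzene implicates other donors.

Do not fill gaps in the curve using background-corrected nitrite. Accumulation tends to slow just as benzene starts disappearing, so the theoretical yield can then understate consumption severalfold.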